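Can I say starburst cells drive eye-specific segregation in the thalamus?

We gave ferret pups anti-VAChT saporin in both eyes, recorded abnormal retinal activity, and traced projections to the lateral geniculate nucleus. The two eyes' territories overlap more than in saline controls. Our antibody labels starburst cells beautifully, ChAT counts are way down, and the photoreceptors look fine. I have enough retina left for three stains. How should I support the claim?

Best answer: Use that tissue to find out what else you removed, since the thalamic claim rests on it. An antibody can stain starburst cells cleanly while its conjugate kills horizontal cells just as efficiently. Uptake by living neurons differs from binding after fixation, and healthy photoreceptors or plentiful ganglion cells won't warn you.

Cut vertical sections from eyes fixed at the recording age, keeping eccentricity comparable. Choose ChAT, calretinin and Brn3a, and counterstain with DAPI to check thickness. Calretinin matters most, because in ferret it reveals both A- and B-type horizontal cells. It also marks some ganglion cells, so tally the cells along the outer border of the inner nuclear layer separately.

Get cells per millimeter for each pup, calculate 1 − (treated mean / saline mean) by class, and compare each value with the starburst loss. Save a slide to verify surprises with calbindin, since weaker expression can resemble death.

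How often this happens across protocols is unknown. If your lesion is mixed, you can still report that disrupting retinal circuitry alters segregation. Crediting starburst cells would take an independent, more selective manipulation.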